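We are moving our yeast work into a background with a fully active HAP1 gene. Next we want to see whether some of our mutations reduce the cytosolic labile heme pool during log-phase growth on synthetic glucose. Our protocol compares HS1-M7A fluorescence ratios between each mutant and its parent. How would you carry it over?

Recheck the sensor choice first. M7A owes its well-known 20-60% occupancy to faulty HAP1 in S288C strains. Active Hap1 often leaves it almost empty in heme-sufficient cells, hiding decreases, but it can reach 40%, and backgrounds may differ.

Put both M7A and HS1 into the new parent and, on separate days, place their ratios between heme-depleted and hemin-saturated references. If M7A is clear of both ends beyond replicate noise, carry on. If it has bottomed out while HS1 is well loaded, HS1 may serve better. Switch once you have shown that partial depletion with succinylacetone lowers its occupancy.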